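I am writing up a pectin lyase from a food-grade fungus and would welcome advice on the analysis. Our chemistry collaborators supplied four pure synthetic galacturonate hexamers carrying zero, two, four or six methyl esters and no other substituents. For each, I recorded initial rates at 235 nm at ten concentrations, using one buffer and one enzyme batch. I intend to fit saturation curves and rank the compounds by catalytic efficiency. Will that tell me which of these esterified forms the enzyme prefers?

Your analysis will answer that question. Comparisons like this go wrong when the substrates are commercial polymers that vary in length as well as ester content. Shorter chains are often cleaved faster, and the credit then goes mistakenly to methylation. All four of your compounds are hexamers, so there is no length effect to separate out, and you need neither a larger panel nor a regression on size.

Fit v = Vmax·S/(Km + S) to each compound that is measurably cleaved, where v is the initial rate and S is the substrate concentration. Tabulate Km, Vmax and Vmax/Km with confidence intervals, and rank by Vmax/Km as you intended. Where a curve does not approach a plateau, give only its initial slope, which estimates that same ratio.

Show the full curves too. Esterification often alters Km more than Vmax, so they may draw together or cross at higher concentrations. Describe the ranking as applying to these four compounds, since it does not separate the number of esters from their positions.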